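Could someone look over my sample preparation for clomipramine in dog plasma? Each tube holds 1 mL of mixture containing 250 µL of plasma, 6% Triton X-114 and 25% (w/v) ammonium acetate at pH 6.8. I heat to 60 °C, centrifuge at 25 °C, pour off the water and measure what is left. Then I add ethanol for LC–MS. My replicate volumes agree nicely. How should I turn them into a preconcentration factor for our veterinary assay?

A factor calculated from those volumes may be much too low, because what you measured is probably more than extract. At 20–30% ammonium acetate, the surfactant-rich phase can settle between two aqueous layers. Pouring removes the top one and leaves the bottom one, which adds volume, dilutes your clomipramine and sends salt to the instrument. Every replicate can retain about the same amount, so their agreement is no reassurance.

I would repeat the preparation this way.

1. Take a pilot tube of dog plasma through heating and centrifugation. Before pouring, count the layers and find the viscous one.
2. Decant the upper aqueous liquid and save it.
3. If there is liquid beneath the viscous band, guide a microsyringe to the bottom of the tube and draw it out slowly. This is the essential change to your procedure. Save this liquid too.
4. Spin again and remove any further water that separates.
5. Measure the surfactant volume, Vs, and only then add ethanol.
6. Calculate the theoretical preconcentration factor as Vsample/Vs. Say whether Vsample is your 250 µL of plasma or the full 1 mL, and divide by the ethanol dilution factor when describing the injected solution.
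7. Assay both saved liquids for lost drug. Compare spikes added before and after extraction for recovery, and test matrix effects separately.

If you have been retaining a lower layer of volume Vlower, your present figures understate preconcentration by a factor of 1 + Vlower/Vs. A lower layer as large as the extract would halve the answer.

Also try 10% salt. It should leave the surfactant at the bottom of just two layers, so that pouring is enough, at a modest cost in recovery. The evidence for these layer orders is narrow, so let your own pilot tubes settle what dog plasma does.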